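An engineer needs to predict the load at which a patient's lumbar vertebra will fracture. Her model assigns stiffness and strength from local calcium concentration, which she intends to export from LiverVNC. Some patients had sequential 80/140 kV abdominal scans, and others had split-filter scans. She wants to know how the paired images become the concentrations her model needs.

Calcium adds h HU at high energy and Rh at low energy, a difference of (R − 1)h. Software using ratio E divides this by E − 1, so calculated/true ≈ (R − 1)/(E − 1).

Size can raise R in sequential scans and lower it in split-filter scans, and the iodine correction apparently overshoots both. Sequential abdomens therefore leave about a fifth unsubtracted and uncounted, understating strength. Split-filter E can approach or cross one, saturating either way.

Since evidence covers one scanner, measure R, the low-versus-high slope, at two phantom sizes. Disable the correction, enter the patient-sized slope and calibrate.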